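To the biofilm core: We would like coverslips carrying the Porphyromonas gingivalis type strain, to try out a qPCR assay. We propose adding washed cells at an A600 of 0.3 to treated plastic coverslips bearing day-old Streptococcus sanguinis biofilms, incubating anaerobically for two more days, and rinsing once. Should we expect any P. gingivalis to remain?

Thanks for the details. A large input with no smaller comparison always catches our eye, since yields can turn downward when a step is overdriven. P. gingivalis can behave that way, for reasons unknown, leaving little or no biofilm after dense seeding.

That concern applies when it must colonise bare plastic alone. Your cells will be joining an established streptococcal layer, and under those conditions 0.3 is a working density.

So yes, expect it to remain as a small minority, roughly 2% of the community. We'll grow the streptococci for a day, add your strain at 0.3 as proposed, and give the coverslips one gentle PBS rinse two days later, ready for your species-specific qPCR.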